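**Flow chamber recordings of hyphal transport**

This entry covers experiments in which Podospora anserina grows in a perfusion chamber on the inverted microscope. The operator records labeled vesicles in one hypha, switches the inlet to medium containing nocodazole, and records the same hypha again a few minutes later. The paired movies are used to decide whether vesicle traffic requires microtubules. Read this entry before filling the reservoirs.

Operators commonly perfuse a yeast-level 50 µM, which can leave usable tracks. Podospora bundles can persist at 175 µM, so anticipate about 350 µM for rapid loss.

1. Prepare 33 mM stock in DMSO, so that solvent stays near 1.1%. Match it in control medium.
2. Perfuse separate tubulin-GFP samples with fresh, roughly twofold dilutions covering 30 to 350 µM. Results vary among labs, so this chamber needs its own check.
3. Adopt the lowest concentration that eliminates bundles before the second recording, because only then is continued traffic informative.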